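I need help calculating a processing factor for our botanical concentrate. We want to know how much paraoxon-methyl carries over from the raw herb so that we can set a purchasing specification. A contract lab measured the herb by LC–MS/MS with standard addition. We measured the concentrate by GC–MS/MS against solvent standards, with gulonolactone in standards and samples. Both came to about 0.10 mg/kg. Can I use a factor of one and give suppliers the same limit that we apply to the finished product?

Your factor could really be near two, which would make that supplier limit twice too generous. The herb value is compensated for matrix, but the concentrate value is not. Paraoxon-methyl, along with fenchlorphos oxon, can read low by about half in herbal extracts under your GC conditions, despite the reputation of oxons for reading high. The suspected cause is gulonolactone acting with the matrix, although it improves other pesticides. This is not established across products, so measure it in yours.

First, prepare equivalent solvent standards (A), concentrate spiked after cleanup (B) and concentrate spiked before extraction (C), bracketing your limit. Run triplicates with and without gulonolactone, subtracting the native residue's signal. Low B/A implicates the measurement, and low C/B implicates the workup.

Next, if C/A falls outside 70–120% or RSD exceeds 20%, fix the stage responsible. For suppression, try standard addition or leave out the protectant, then verify with a fresh spike at the limit.

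Finally, requantify the concentrate, divide by the herb value, and divide the product limit by that factor. Meanwhile, hold concentrate reading above about half its limit.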